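Cell biologists naturally assume that plasmids mixed in one tube will be expressed together. With three or more, many cells show only some of the products, and nobody knows why. Treating every marked cell as complete makes the full set look less productive than it is.

Neuroanatomists may equally assume that a tracer finds every cortical neuron with a descending axon. Small injections in newborn mice pass over the earliest-born ones, so their class is denied its first members. In each field, unverified reach becomes an underestimate.

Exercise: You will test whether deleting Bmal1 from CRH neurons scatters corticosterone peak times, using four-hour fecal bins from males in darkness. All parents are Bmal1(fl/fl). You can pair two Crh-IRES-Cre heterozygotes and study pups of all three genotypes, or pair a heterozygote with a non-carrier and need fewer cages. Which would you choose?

Solution: The cheaper pairing offers only one Cre dose and takes its reach on faith. Neurons keeping BMAL1 correspond to the incomplete or untraced cells, and could hold the peaks on schedule, making their clock seem unnecessary.

Extra DNA does not rescue lipid transfection, so the benefit of extra Cre is a fact about this cross. One copy can leave paraventricular BMAL1 and normal rhythms, probably from incomplete recombination, while two can remove the protein and scatter peaks by several hours. Pair the heterozygotes, and genotype wild-type and knock-in alleles to find the Crh(Cre/Cre) quarter. Published experience is mixed, so verify the loss by co-staining CRH and BMAL1 at each dose. Finally, raise Crh(Cre/Cre); Bmal1(+/+) males separately, to test whether the double insertion alone disturbs timing.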